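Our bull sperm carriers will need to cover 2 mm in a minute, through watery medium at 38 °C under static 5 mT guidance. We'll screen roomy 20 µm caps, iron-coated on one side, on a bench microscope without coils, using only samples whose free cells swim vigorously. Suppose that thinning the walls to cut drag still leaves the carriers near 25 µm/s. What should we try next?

Poor semen is the obvious suspect, but your check on the free cells covers that. Look instead at the way the screen treats propulsion as fixed, leaving resistance as the only thing to improve. A flexible motor adjusts to whatever holds it, so a test under different restraints can misjudge its working performance.

On your bench, nothing magnetic opposes the cap's swing, whereas in service the field will. The screen is therefore likely to read low, and you might discard a design that already does the job.

A static 5 mT field can multiply the speed of these carriers by about 1.6. They beat no more often but advance farther each time, probably because restricting yaw modifies the flagellar wave. Your supposed 25 µm/s would become roughly 40, against the 33 you need. The evidence behind that factor is narrow, so your next step is to test the existing caps with the field on.

Take three-second recordings at about 500 frames per second, with and without 5 mT. Judge success by progress towards the destination, because a helical path wastes some of the speed. If you still fall short, expect little from doubling the field. Try a flattened cavity that stops the head rolling inside the cap, which can raise beat frequency by about half, and assess that design at 5 mT too.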